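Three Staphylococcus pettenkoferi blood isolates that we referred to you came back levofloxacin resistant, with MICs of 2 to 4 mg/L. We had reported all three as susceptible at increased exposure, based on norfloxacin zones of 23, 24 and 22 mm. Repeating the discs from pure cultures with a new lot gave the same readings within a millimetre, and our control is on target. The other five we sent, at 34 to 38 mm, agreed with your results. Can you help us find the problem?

Most likely the norfloxacin screening cut-off does not suit this species. Your repeats and control argue against a technical fault, but a control cannot reveal a poorly fitting cut-off. The EUCAST cut-off of 17 mm covers staphylococci generally, but S. pettenkoferi normally gives large zones, like your 34 to 38 mm, so an isolate can lose over 10 mm through resistance mutations and still pass.

I would do the following:

1. Amend the three reports to levofloxacin resistant, withdraw any ciprofloxacin or moxifloxacin results inferred from the screen, and tell the clinicians if a fluoroquinolone was used or planned.
2. Test all eight with a levofloxacin 5 µg disc, using the coagulase-negative breakpoints, and set up an MIC from the same suspension. Resistant results for the three (MIC above 1 mg/L) would confirm that the screen is at fault. Susceptible MICs would point to a mix-up or an error at our end, and we should retest fresh subcultures.
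3. From now on, measure a levofloxacin MIC on this species when the zone passes but is below about 30 mm, and consider one regardless of zone if the drug may be used for bloodstream or bone infection. Leave the result pending meanwhile, or report "not determined" if you cannot test.
4. Review earlier S. pettenkoferi results, starting with zones below about 30 mm. That figure is an unvalidated working trigger, so check it by plotting your zones against MICs, using one isolate per patient.

If doubt remains, sequencing gyrA and grlA (parC) in both groups should settle it. Send the paired zones and MICs to EUCAST too, as other laboratories could be missing the same resistance.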